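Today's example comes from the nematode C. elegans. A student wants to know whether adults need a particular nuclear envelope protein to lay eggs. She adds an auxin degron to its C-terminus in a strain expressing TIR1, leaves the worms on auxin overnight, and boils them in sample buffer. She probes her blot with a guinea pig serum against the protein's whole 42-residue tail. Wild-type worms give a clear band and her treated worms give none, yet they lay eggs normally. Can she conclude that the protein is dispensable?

Most of us would first load more lysate, expose for longer and perhaps dilute the wild-type sample to show how sensitive the blot is. But those dilutions measure sensitivity to the native protein. Nobody has shown that this serum sees the fusion.

You may object that it is polyclonal, the sample is denatured, and all 42 residues are present. However, the response to a short peptide can be dominated by one or two epitopes. If these need the free carboxyl end, adding a degron destroys them, and boiling repairs nothing. Her lane could be empty while the worms retain all their protein. We have little evidence on how common this is, and the carboxyl explanation is plausible but untested, so she must check directly.

First, she gets an antibody against a region far from the tag. One against the degron will also find the fusion, although it will miss any untagged protein.

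Second, she runs wild-type worms beside tagged worms grown with and without auxin, and probes duplicate blots with the old and new antibodies.

Third, and everything rests on this, she examines the tagged worms without auxin. There must be a band at the native apparent mass plus the tag. If the tail serum shows it, that serum is fine. If only the new antibody does, the serum is useful only for spotting native protein. If neither does, expression is unconfirmed and she stops there.

Fourth, with an antibody that passes, she dilutes the untreated tagged lysate to establish the linear range and detection limit.

Fifth, she normalises to loading and computes depletion as 1 − (signal with auxin / signal without auxin).

Finally, she inspects smaller bands, because cleavage can free a domain from its degron. Fragments shifted relative to wild type still carry the tagged end.

Only after watching a real fusion band fall can she begin interpreting those eggs.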